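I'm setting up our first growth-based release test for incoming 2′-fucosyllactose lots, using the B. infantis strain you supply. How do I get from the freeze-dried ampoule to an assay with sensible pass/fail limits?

Build the test around growth relative to a retained, known good lot run on the same plate, which cancels much of the daily variation.

Rehydrate the ampoule in reduced MRS with 0.05% cysteine and incubate anaerobically at 37 °C for 24 to 72 hours. Streak for purity, confirm identity, and freeze master and single-use working stocks in 15% glycerol at minus 80 °C.

For each run, grow a working vial overnight, wash, and inoculate to OD600 0.05 in sugar-free MRS with cysteine and filter-sterilised 2′-fucosyllactose. Choose the dose by first titrating the reference from 1 to 20 g/L, since yield on this sugar can peak and then fall well before the customary 20 g/L. The peak may vary with strain and medium. Work on the rising part of your curve, perhaps around 3 g/L, because at or beyond the peak a weak lot could match or outgrow the reference. Run triplicates of test lot, reference, lactose, no sugar and uninoculated blanks for up to 72 hours, as the first plateau may not be final, recording growth rate and maximum OD above the no-sugar control.

Set provisional limits from about ten independent runs covering at least three good lots, using the mean test-to-reference ratio plus or minus three standard deviations. Until then, 80 to 120% is a reasonable working window. Check that a sample deliberately underdosed by 30% fails.

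Call a run invalid if blanks grow, the reference leaves its usual range or replicate CV exceeds about 10%, and decide your retest rule beforehand. Keep a chemical identity and purity check too, because B. infantis also grows well on contaminating lactose.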